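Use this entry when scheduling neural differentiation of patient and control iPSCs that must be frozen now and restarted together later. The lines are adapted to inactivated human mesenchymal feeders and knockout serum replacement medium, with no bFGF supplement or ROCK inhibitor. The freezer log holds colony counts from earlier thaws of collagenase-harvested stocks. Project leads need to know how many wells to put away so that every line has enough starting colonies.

1. Plan the new stocks around Accutase single cells. Clumps are traditional because isolated cells die readily, yet in this culture system single cells tend to give more colonies per frozen well. The old log may therefore overstate how much material you need.
2. Digest at 37°C until colonies disperse easily, then dilute, strain and spin for five minutes at 200 × g. Freeze one well per vial with DMSO, which keeps the accounting simple.
3. Restart on fresh mesenchymal feeders and omit bFGF throughout. It inhibits recovery here, and a two-day delay only partly avoids the loss.
4. Pilot each line beside a clump vial, because the benefit has little replication and its size is uncertain. Score undifferentiated, alkaline phosphatase-positive colonies in triplicate near day 12.
5. Divide the mean count by the fraction of a harvested well plated in each well. Divide your colony target by this yield and round up to get the wells required.
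6. Allow time for karyotyping and pluripotency staining before neural induction, as dissociation can favor abnormal clones.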